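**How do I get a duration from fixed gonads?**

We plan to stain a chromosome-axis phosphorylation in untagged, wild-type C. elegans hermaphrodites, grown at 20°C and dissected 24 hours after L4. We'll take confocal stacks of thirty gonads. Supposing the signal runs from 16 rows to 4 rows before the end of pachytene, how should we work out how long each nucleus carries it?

**Best answer**

People usually ask whether the label disturbs meiosis, but yours goes on after fixation. I'd think harder about turning a distance into a time, because that needs a speed, and you'll be importing one. An imported number carries the habits of whatever it was measured on, and makes your sample seem to share them. Polymer scientists meet this with poly(lactic acid): a plasticizer changes which crystal form grows, so applying the pure polymer's rule selects the wrong reference value and inflates the calculated crystallinity.

The number you'll be offered is one row per hour. It comes from nucleotide labeling, which averages movement from meiotic entry onward, whereas your signal sits near the end of pachytene. Direct tracking shows that nuclei are slower there, so the resulting 12 hours would make the modification look too brief.

Nuclei leave the transition zone at about 1.2 rows per hour, then slow to 0.79 in mid-pachytene, which starts 20 rows before pachytene ends, and 0.57 over the last 12 rows. Split your interval at that boundary. Four rows at 0.79 take 5 hours and eight at 0.57 take 14, giving about 19 hours.

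To confirm the speeds, use a Dendra2-H2B strain raised alongside yours. Photoconvert about three rows with 405 nm light, image 10 hours later, and divide the displacement of the band's center by the elapsed time, using at least five gonads per region.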